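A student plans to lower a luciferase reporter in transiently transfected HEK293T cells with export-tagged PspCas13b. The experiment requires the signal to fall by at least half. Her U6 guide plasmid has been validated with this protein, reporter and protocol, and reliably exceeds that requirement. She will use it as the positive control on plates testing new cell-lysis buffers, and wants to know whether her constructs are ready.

**1. When does a U6 guide cause trouble in Cas13 work?**

It causes trouble when cytosolic Cas13 needs more activity than the guide supports. In transiently transfected human lines, U6 gives less reporter knockdown than a modified U1 cassette, and with inactive Cas13b it can fail to block translation. A usable site may then be written off. For Cas13b, the explanation could be retention of guide in the nucleus or a smaller supply of intact guide.

**2. Which detail settles this student's case?**

Her guide already delivers the effect she needs, under the conditions she will use. She is in no danger of mistaking a weak guide for an unsuitable site. Under either explanation, recloning would cost time and offer little practical gain.

**3. What should she do?**

She is using the guide for the same knockdown for which it was validated, so she needs no promoter comparison. She should include her usual non-targeting control and run the plates with the U6 plasmid she has.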